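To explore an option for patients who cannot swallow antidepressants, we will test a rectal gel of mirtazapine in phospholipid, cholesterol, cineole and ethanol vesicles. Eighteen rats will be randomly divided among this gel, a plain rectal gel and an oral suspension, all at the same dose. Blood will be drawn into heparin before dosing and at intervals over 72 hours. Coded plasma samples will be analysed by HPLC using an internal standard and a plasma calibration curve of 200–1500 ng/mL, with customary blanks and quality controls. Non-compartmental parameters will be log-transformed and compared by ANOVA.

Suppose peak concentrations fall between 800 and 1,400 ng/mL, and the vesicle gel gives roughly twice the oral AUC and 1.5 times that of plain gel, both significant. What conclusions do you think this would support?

Following the dose from the start, swallowed mirtazapine passes through the gut wall and liver, where much is metabolised. Rectal drug partly bypasses the liver, and ethanol, cineole and lipids can improve its dissolution and permeation, so your ranking makes sense. Some gel could leak or leave with faeces, but that would lower rectal exposure and could not create the advantage over oral dosing. To explain the difference between gels, the plain group would have to retain a third less of its dose, which should be noticeable.

Once absorbed, the drug is measured in plasma, where your matrix calibration, internal standard and quality controls cover extraction losses. The part left uncounted is the tail below 200 ng/mL. That limit is 14–25% of your peaks, so you will follow only two to three halvings, and late samples will probably be unquantifiable. With a simple exponential decline, roughly 14–25% of the area would be missed. Even assigning the larger loss to oral dosing only reduces a twofold ratio to about 1.75, and the same correction takes 1.5 to about 1.3. Erasing the oral difference would require a much larger hidden tail specific to that group, which is unlikely for a suspension compared with a gel. Half-lives and extrapolated AUCs will be less secure than the ranking.

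The results would support the conclusion that the vesicle gel delivers mirtazapine systemically in rats, with roughly twice the parent drug exposure of the oral suspension and 1.5 times that of plain gel. Report these as relative bioavailabilities, giving AUC to the last quantifiable sample and the extrapolated fraction. The benefit belongs to the whole formulation, since crediting the vesicles themselves would need a gel matched for ethanol and cineole. That justifies further development, including rectal tolerability studies, although the human dose and size of the advantage would need their own measurement because first-pass metabolism differs between species.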